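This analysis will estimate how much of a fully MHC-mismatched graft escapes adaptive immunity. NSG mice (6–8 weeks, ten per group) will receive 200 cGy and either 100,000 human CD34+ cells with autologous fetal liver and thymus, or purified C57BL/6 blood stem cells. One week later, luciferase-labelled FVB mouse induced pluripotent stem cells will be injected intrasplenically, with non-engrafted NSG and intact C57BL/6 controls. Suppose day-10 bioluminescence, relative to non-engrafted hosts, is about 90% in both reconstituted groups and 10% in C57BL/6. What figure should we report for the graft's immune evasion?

A signal of 90% measures evasion only if the hosts could have rejected an immunogenic graft. Here, the cells are injected one week after reconstitution and imaged on day 17. Purified stem cells need roughly four to eight weeks to supply useful numbers of mouse T cells, and human reconstitution usually takes around twelve weeks or more. The fetal thymus may release a few passenger T cells, but is unlikely to provide an effective response this early. Both groups are therefore still close to immunodeficient.

Their agreement does not validate the result, because they share this defect. Defective lymphoid architecture in NSG hosts may also limit rejection after reconstitution. Meanwhile, the 10% signal in intact C57BL/6 mice indicates that a competent host removes most of the graft, although NK cells and complement may contribute alongside adaptive immunity.

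No figure for adaptive immune evasion should be reported. The data show about 90% relative signal in recently transplanted NSG hosts and 10% in intact hosts, with the former most likely reflecting absent immune function. A valid estimate requires confirmed T-cell reconstitution and rejection of a known immunogenic control graft, or a comparison of intact C57BL/6 mice with T-cell-depleted or Rag-deficient counterparts.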